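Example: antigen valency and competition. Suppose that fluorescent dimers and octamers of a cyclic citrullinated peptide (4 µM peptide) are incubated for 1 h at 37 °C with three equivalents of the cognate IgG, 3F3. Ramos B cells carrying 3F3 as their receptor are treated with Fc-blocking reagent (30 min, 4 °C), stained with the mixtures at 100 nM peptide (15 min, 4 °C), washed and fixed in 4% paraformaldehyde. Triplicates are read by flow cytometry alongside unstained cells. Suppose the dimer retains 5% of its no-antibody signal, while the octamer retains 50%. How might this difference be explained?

Soluble and cell-bound 3F3 compete for the same peptides. A dimer is easily covered by excess IgG, and with only one peptide exposed it binds weakly and washes away. An octamer is more likely to expose several peptides, and once attached it can capture neighbouring receptors as IgG arms release.

Could IgG-coated octamers instead be sticking through Fc receptors? Ramos cells carry few of these compared with their abundant B-cell receptors, and they have been blocked. Residual sticking during a brief, cold stain is very unlikely to supply half the full signal.

The difference is best explained by avidity: higher valency lets the octamer bind B-cell receptors despite competing antibody.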